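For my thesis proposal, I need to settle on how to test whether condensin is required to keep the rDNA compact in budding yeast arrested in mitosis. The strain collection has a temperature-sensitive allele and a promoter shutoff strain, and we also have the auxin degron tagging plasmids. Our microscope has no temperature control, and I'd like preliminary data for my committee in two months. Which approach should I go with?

Go with the auxin degron, which removes condensin after arrest and so tests maintenance directly, without heating.

1. Tag Brn1 or Smc2 in a strain carrying OsTIR1 and Net1-GFP. Allow a month, including checking that it grows normally without auxin and dies with it.
2. Arrest with 15 µg/ml nocodazole for about 2.5 hours, then add 1 mM IAA or vehicle for an hour.
3. Confirm depletion by blot and score rDNA morphology blind, including an untagged control given auxin.

Meanwhile, use the temperature-sensitive allele as insurance for your committee. Arrest at 23°C, shift to 37°C in a water bath for an hour alongside wild type, and fix for rDNA FISH or Net1 imaging, so microscope temperature is irrelevant. Skip the shutoff, because existing protein lingers in arrested cells.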